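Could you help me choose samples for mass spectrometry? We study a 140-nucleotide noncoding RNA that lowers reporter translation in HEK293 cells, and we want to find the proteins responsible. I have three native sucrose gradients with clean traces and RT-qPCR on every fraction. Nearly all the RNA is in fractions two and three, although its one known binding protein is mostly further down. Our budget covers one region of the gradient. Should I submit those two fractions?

A gradient shows where an RNA ends up after lysis and hours of spinning, during which fragile complexes can come apart. Yours has separated from its partner, so those fractions could lack the very proteins you want. Settle its location before spending the budget.

1. Expose cycloheximide-treated cultures to 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature, then add glycine to 100 mM. You may need around 2%, well beyond customary polysome fixation, but that figure has a narrow basis and needs this pilot.
2. Wash, add detergent lysis buffer and sonicate on ice for five rounds of 10 seconds. Cross-linked polysomes tolerate it.
3. Fractionate, then digest with proteinase K for an hour each at 42°C and 55°C before extraction.
4. Calculate the percentage of target at 40S or beyond. Go up in dose until it stops rising or lysis deteriorates, and tolerate the lost sharpness.

If RNA and partner move together into ribosomal fractions while eIF3 remains concentrated at 40S, prioritize that region. First confirm ribosome binding by an unfixed pulldown of aptamer-tagged RNA against the aptamer alone.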